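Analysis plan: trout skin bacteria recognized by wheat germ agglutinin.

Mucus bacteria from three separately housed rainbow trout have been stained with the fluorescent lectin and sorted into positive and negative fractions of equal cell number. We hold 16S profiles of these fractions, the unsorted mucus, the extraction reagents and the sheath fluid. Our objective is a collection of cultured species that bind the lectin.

Enrichment will be calculated only for variants reliably measured in unsorted mucus. Because sorting can concentrate binders from below the detection limit, variants missing from mucus but repeatedly seen in positive fractions across fish will form an additional, unscored candidate set. Comparable levels in blanks or negative fractions will lower their priority. A reputation as a tap-water or human-skin organism will not, since origin does not determine binding. Both sets will supply pure cultures, tested for staining that a competing sugar such as chitotriose inhibits. Residence on trout will require independent evidence.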